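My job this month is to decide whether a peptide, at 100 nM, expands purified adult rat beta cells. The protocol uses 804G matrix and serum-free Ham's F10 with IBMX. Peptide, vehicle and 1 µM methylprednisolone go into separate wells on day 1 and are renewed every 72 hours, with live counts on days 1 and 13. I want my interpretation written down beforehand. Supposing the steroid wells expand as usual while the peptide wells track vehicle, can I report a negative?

I would distrust a negative if the cells had waited most of a week for their first dose. In this culture system, methylprednisolone no longer stimulates proliferation when introduced on day 6, even though the cells are alive, and I couldn't assume that a peptide would be exempt.

Here, though, the peptide goes in on day 1 and stays for the whole experiment. The cells meet it well before that loss sets in. Expansion in the parallel steroid wells would also show that this preparation could divide and that my counting could detect the increase. A repeat with earlier dosing would have no timing problem to fix.

So I'll analyze it in the ordinary way. I'll divide the day 13 count by the day 1 count for each well, and compare treatments with vehicle within each preparation, looking for roughly 1.5-fold growth with the steroid. If that appears and the peptide matches vehicle, I'll report that the peptide did not expand these cells at 100 nM under our conditions, and close the job.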